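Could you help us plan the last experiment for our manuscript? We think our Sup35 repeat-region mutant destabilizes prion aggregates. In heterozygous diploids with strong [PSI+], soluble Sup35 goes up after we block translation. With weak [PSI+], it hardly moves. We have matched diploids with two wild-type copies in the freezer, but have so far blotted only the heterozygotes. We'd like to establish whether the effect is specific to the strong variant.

Thaw those controls before claiming specificity. Each variant has its own baseline, because aggregates continue to take up monomer once synthesis ends. Weak [PSI+] normally loses soluble Sup35, while a readily fragmented variant may lose none. Enhanced release could therefore produce both your rise and your flat line.

1. Pilot both wild-type strains, starting near 100 minutes, to measure any decline.
2. Sample at least five log-phase cultures of all four strains. Split each between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride, then resample.
3. Quantify Sup35 entering the gel after 2% SDS at 53°C, with boiled aliquots for totals. Calculate R = soluble after / soluble before.
4. Within each variant, require statistical support that the mutant's R exceeds wild type's in cycloheximide alone, and that guanidine lowers the mutant's R.

For the weak variant, a falling control, a steady mutant, and a mutant that falls again when guanidine inhibits Hsp104 make a positive result. That renewed fall shows that the protein remains capturable. If the comparison is negative, increase the mutant-to-wild-type ratio before calling the variant insensitive.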